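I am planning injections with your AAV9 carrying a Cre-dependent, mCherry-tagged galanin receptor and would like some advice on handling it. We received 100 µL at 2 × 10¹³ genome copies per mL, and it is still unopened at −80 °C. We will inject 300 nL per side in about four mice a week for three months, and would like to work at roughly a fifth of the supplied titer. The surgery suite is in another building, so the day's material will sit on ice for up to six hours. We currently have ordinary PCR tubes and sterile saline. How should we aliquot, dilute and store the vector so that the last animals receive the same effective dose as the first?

Store it undiluted in single-use aliquots and dilute fresh each surgery day, so every animal gets vector with the same freeze-thaw history.

1. Before thawing, get sterile low-binding tubes and Pluronic F-68, since dilute AAV sticks to ordinary plastic.
2. Thaw on ice, mix gently, spin briefly and freeze 4 µL aliquots at −80 °C, enough for about 24 surgery days. Use a refrozen aliquot for the first mice too.
3. On the day, add 16 µL of sterile PBS or your saline, containing 0.001% Pluronic. This gives 4 × 10¹² copies per mL, or 1.2 × 10⁹ per side.
4. Six hours on wet ice is fine. Load the needle just before injecting and discard leftovers.

Spread experimental groups across the three months so any drift affects them equally.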